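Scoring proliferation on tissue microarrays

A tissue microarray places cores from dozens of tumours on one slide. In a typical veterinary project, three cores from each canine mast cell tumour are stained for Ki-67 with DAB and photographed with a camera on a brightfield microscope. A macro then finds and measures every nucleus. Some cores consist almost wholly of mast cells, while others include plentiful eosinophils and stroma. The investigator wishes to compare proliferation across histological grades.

Staining all cores together does not remove differences in their cellular makeup. Granulocytes commonly acquire a weak, nonspecific brown colour, and a macro that accepts any brown nucleus records them as proliferating. Whenever non-tumour cells score positive more often than tumour cells, the percentage is inflated. Expressing the same count per unit area preserves the false positives. The preferred measure is therefore the density of strongly stained nuclei.

Photograph the cores with fixed illumination, exposure and white balance. Outline all tumour in each, excluding ulceration, adnexa, large vessels and lymphoid aggregates. Grade inflammation as negligible, mild or marked according to whether inflammatory cells number under 1%, 1–10% or over 10% of tumour cells.

Measure mean DAB at the centre of every nucleus. On a scale running from 0 (darkest) to 255, provisional boundaries at 70, 120 and 170 separate strong, moderate, weak and negative nuclei. The result depends chiefly on adapting the first boundary to the material. Using inflamed cores, shift it until granulocytes lie outside the strong class and unmistakably labelled tumour nuclei lie within it. Verify that it holds across arrays, protocols and cameras. Where granulocytes carry no stain, they merely dilute the percentage, and the restriction is less useful.

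For each tumour, calculate:

Strong density = total strong nuclei in its cores / total tumour area of those cores in mm².

Retain percent positive and all four counts, because lightly labelled cycling cells are omitted. Examine overlays of granulocyte-rich cores and compare them with manual counts. Markedly inflamed cases should be flagged as unreliable, and the comparison of grades repeated without them.

The measure appears to lessen the bias, but its specificity for tumour cells is unproven and needs checking by double labelling for KIT and Ki-67. Cutoffs from manual hotspots should not be applied to cores.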